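Inducible lineage tracing is meant to mark chosen cells at a chosen time, so that their descendants can be recognised. In mouse mammary gland, however, a doxycycline-controlled marker for basal cells can label luminal cells during pregnancy without any drug, probably through a leaky promoter. Those cells falsely suggest a change of identity.

A system presumed silent can thus generate the very signal under study, and only a control held in that state shows how much.

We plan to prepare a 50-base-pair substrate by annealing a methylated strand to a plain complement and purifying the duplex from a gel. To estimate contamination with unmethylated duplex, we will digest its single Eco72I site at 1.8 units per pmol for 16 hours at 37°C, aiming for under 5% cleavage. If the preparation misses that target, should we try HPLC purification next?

The desired duplex is presumed silent here, as the undosed mouse was, and fragments are the signal. If the correct product yields fragments itself, we will infer contamination and waste material on purification that cannot help.

Eco72I does cut hemimethylated DNA, by roughly half under these conditions and with either strand methylated. The explanation is unknown, but even a perfect preparation will miss the target. The next step is therefore calibration. From verified oligonucleotides, anneal the unmethylated, fully methylated and both hemimethylated duplexes, and digest them beside the preparation. Check that the first cuts completely and the second resists. Replace the 5% target with the cleavage of the matching hemimethylated standard, and use mass spectrometry of the methylated strand to look for contamination too slight for that comparison.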